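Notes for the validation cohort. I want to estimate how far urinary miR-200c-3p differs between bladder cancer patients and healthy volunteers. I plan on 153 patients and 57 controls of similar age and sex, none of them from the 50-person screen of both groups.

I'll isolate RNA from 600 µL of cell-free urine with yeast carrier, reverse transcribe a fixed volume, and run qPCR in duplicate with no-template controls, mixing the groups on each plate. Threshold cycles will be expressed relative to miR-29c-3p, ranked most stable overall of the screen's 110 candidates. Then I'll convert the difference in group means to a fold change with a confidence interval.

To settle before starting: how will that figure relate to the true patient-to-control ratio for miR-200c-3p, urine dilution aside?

My calculation gives the patient-to-control ratio for miR-200c-3p divided by the same ratio for miR-29c-3p, so I need to consider whether the reference differs between groups. A half-cycle shift beyond dilution would bias my figure about 1.4-fold, and a full cycle would bias it twofold.

Bleeding or tumour shedding could add miR-29c-3p to patient urine. However, it ranked first among 110 candidates in a screen containing both groups, and a large shift peculiar to it would have counted against it. Rankings that compare microRNAs with one another can miss a rise shared by nearly all of them, so this is not proof. Still, nothing here shows such a rise, and I can check by comparing its raw threshold cycles between groups, allowing for dilution.

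Picking the winner from only 50 people probably flatters its stability somewhat. I would expect that mainly to mean more scatter in the new cohort, with a small residual group difference. Because the cohorts are independent, the screen's chance fluctuations will not carry over.

I therefore expect my figure to approximate the true ratio, as a ratio of geometric means, assuming both assays amplify at close to twofold per cycle. With a rough standard deviation of 1.5 cycles for the normalised values, the 95% interval would extend about 1.4-fold either way. That interval does not include any reference bias, so I would interpret a very small change cautiously, but I can proceed as planned.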